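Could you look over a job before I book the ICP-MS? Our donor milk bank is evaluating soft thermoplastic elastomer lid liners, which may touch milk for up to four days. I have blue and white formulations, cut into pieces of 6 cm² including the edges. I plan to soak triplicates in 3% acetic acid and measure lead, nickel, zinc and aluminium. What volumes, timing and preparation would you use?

The most important change is to add 50% ethanol, the usual stand-in for milk. Elastomers that look clean in acid can release enough lead or nickel into ethanol to fail outright.

1. Prepare six pieces per colour, three for each liquid. Put each in a polypropylene tube with 12 mL.
2. Incubate for ten days at 40 °C, because contact exceeds a day. Take blanks of both liquids through every step and calculate separate quantification limits.
3. Spike the recovered liquids with ruthenium and dilute tenfold with 3.5% nitric acid. Drive off ethanol by sonicating at 70 °C for 90 minutes, restore the volume, and measure, using ruthenium to correct dilution errors.
4. For each colour, judge each metal by the liquid that released more. Keep the acid results in that comparison, since they are usually higher for zinc and aluminium and can be for lead.

Repeat anything borderline. It remains uncertain how faithfully ethanol represents milk for these materials, so verify any failure that affects your choice using milk.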